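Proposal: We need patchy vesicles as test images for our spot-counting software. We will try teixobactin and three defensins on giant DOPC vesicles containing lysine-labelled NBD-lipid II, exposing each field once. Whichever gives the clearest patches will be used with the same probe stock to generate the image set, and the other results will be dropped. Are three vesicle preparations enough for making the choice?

Review: Photobleaching is the obvious concern, but a single exposure per field makes it minor. More interesting is that one labelled target serves several binders, since an attachment can block some partners and spare others. Dye on this lysine can mask clustering by a peptide that engages the stem, probably by getting in its way. A defensin could therefore look inactive in every replicate.

That would mislead only if you drew conclusions about native lipid II. You want something that makes patches with this very probe, so a peptide that fails with it is rightly rejected, whatever the reason.

Three preparations are reasonable. Run all four peptides and an untreated sample on each, at about 0.4 mol% probe, and take the most consistent performer.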